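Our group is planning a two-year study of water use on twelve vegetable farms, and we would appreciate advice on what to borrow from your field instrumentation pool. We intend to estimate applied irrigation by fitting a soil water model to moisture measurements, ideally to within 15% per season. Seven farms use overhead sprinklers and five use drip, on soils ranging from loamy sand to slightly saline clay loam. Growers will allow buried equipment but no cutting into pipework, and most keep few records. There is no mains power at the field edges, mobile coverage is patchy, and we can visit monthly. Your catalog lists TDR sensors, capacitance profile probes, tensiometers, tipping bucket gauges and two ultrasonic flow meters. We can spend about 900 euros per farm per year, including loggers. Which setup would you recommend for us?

I'd borrow TDR sensors, which tolerate salinity better than capacitance probes. Install two profiles per farm at 15, 30 and 60 cm, with a battery logger storing readings every 15 minutes for monthly download. Under drip, put one beneath an emitter and one at the wetted edge.

Moisture alone is unlikely to achieve 15%, especially under drip. Add a tipping bucket under the sprinklers, and record rain separately. On drip farms, log run times with a tipping bucket under one emitter, and rotate the ultrasonic meters, if clamp-on, to convert hours into volume.

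If money runs short, drop the second profile before the gauges. Capacitance probes are a reasonable substitute on nonsaline sands, but skip the tensiometers, which need frequent servicing. Mark cables before anyone cultivates.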